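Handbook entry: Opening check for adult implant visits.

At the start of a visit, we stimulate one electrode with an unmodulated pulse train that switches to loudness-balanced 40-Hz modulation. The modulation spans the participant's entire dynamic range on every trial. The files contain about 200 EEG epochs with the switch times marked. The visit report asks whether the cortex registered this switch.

Use the ordinary averaged cortical change response.

1. Confirm the depth in the log. This response often disappears at shallower depths that are still encoded, which is why threshold searches need the steady-state response. Here every trial uses full depth, where it is usually visible.
2. Remove stimulation artifacts, reject noisy epochs and average around the switch, because the response is time-locked to it.
3. Compare the deflection with baseline noise and check that it repeats in random halves, to guard against chance peaks.
4. Report detection as evidence that the switch was registered. Treat absence as inconclusive.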